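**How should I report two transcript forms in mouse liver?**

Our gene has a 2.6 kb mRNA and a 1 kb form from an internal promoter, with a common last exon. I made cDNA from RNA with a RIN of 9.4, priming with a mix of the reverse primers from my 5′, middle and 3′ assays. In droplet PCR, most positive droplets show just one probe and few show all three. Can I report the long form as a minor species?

Not yet, because your primer mix could create that pattern. Internal primers divide one transcript among several cDNAs, which enter different droplets. Random hexamers do the same.

Remake the cDNA from about 500 ng of DNase-treated RNA, using SuperScript IV and **only one gene-specific primer**, just beyond the 3′ amplicon. This can hold your regions together across nearly 3 kb. Dilute until under 20% of droplets show any signal. If f is the fraction of all droplets showing three signals, long copies per droplet are approximately −ln(1 − f). Divide by droplet volume and multiply by your dilution.

A one-step kit is no guaranteed fix, although with Poisson correction it can work well for two-region assays on long synthetic RNA. Both workflows can produce false fragments, and results vary between labs for unexplained reasons. Run full-length DNA, then a synthetic RNA whose integrity you know from electrophoresis. Also knock down the long form. If short-form counts fall too, suspect that some were unfinished copies.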